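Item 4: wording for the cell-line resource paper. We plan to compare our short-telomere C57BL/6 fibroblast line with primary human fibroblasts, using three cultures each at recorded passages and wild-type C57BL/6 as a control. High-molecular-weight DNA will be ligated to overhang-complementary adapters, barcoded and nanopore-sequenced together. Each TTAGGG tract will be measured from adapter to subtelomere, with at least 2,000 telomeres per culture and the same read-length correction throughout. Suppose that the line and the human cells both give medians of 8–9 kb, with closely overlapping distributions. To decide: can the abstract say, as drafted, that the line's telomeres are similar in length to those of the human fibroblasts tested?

The main way for two samples to agree falsely here is for the method to impose the same ceiling on both. A read must span the whole tract to count, so fragmentation and preferential sequencing of short molecules could pull different distributions towards a common median. Applying the same correction would not necessarily undo that.

Your wild-type C57BL/6 control already addresses it, however. Those telomeres run to tens of kilobases, and they go through the same ligation and sequencing run. A ceiling near 9 kb would visibly collapse that control too. If it reads long, as expected, the method could have seen long telomeres in your line. Degradation confined to the line would have to recur in three cultures and happen to reproduce the shape of the human distribution, which is not a persuasive alternative.

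Species differences offer another route to a misleading match, since mouse and human subtelomeres differ and would contribute unequally to a restriction-fragment measurement. You are measuring the repeat tract itself, so that flanking DNA is excluded. Variant repeats may shift the boundary somewhat, but probably too little to overturn a description as modest as similar at 8–9 kb. Requiring the overhang adapter guards against counting interstitial repeats or broken ends, and 2,000 telomeres per culture is ample for a median and the bulk of a distribution, with the three cultures showing reproducibility.

What remains is the scope of the sentence. Telomere length varies with donor and passage, but the passages are recorded and the draft refers only to the human fibroblasts tested. It does not claim that the very shortest telomeres match, or that the line shares human telomerase regulation or senescence behaviour. Nor does it rest on a nonsignificant test, because you would have closely agreeing medians and overlapping distributions to show directly.

On those results, the abstract can say that the line's telomeres are similar in length to those of the human fibroblasts tested. Keep the wording as drafted.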